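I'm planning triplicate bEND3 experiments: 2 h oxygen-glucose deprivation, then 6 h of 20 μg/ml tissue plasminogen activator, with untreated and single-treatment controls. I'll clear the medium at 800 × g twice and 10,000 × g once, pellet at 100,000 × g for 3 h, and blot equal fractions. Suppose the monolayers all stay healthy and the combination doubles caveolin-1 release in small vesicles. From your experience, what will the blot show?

My first expectation is a caveolin-1 band at about 22 kDa that is roughly twice as strong with the combined treatment. You're loading equal fractions of each pellet, so a doubling in release from comparable cultures should carry through to the blot.

I do wonder about dying cells, since endothelial cells are rich in caveolin-1 and their membrane fragments could pellet too. But that would need appreciably more damage in the combination group, and your monolayers all stay healthy. The occasional floating cell will come down in the two 800 × g spins, and the 10,000 × g step removes most apoptotic bodies and large fragments. Whatever fine debris remains should be minor and similar across groups, so I don't see it creating or hiding a twofold difference.

So I'd expect about double the untreated signal in the combination lane, with some scatter across the three experiments, provided the exposure is in the linear range. The single-treatment lanes will show how much each contributes alone, and the stronger band will reflect increased vesicular release of caveolin-1.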